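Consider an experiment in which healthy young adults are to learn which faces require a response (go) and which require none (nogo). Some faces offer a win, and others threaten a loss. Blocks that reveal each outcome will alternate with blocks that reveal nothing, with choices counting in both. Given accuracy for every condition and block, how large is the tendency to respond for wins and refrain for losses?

This tendency, Pavlovian bias, helps two conditions and hinders two, giving the accuracy contrast

B = (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win).

Because B is linear, pooling balanced blocks yields (1 − w)F + wN, where F and N are the biases with and without feedback, and w is the no-feedback share of trials. For healthy young adults learning faces, N is roughly 1.4F, though why is unresolved. The pooled score is therefore about F(1 + 0.4w), which reflects the schedule as well as the participants. So calculate F and N individually, plot their four component accuracies, and report both.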